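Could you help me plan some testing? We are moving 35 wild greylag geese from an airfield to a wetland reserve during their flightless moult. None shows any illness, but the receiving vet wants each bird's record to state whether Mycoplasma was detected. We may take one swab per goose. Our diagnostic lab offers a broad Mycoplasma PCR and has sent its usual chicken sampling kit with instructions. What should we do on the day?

A positive record arises only when the swab touches a colonised surface and carries DNA to the PCR. Chicken instructions usually direct you to the airway, whereas geese, including healthy wild ones, carry their mycoplasmas mainly around the cloaca and reproductive tract. Throat sampling could therefore leave carriers recorded as negative.

Take cloacal swabs. Slide a sterile synthetic tip gently 1–2 cm into the vent and roll it against the wall. Chill it in PCR-compatible medium and freeze it the same day at −20 °C or colder.

Request genus-specific 16S PCR with an internal control for faecal inhibition. Have positives typed for M. anserisalpingitidis first, followed by M. anseris, M. anatis and M. cloacale. Ask for 16S sequencing of unmatched positives and partial rpoB confirmation of a few M. anserisalpingitidis results.

Support for this site is particularly thin in greylags, so seek permission to swab both sites in some birds and count those positive at only one. Tell the vet that detection does not establish disease, and that respiratory signs would need their own investigation.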